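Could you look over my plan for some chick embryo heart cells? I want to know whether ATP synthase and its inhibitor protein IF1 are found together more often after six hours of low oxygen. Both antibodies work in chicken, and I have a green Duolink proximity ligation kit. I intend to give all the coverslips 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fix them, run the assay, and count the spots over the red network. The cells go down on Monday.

A quick count from those coverslips could mistake a staining effect for an oxygen effect. Loading this MitoTracker can reduce proximity ligation spots, and its uptake follows membrane potential, which hypoxia may change.

Seed two sets per condition and process them together. Count spots per nucleus on the set without dye. Stain the other to show location in single planes and measure mitochondrial content, preferring immunofluorescence on extra coverslips for content if potential differs. The loss is poorly documented, so gauge it by imaging stained and unstained cells identically.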